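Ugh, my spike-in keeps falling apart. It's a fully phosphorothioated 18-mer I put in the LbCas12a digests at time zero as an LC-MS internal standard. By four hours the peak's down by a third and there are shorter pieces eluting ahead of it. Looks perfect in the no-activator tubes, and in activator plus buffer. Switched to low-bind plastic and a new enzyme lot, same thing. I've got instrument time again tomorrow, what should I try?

Activated Cas12a is almost certainly cutting your standard. Phosphorothioates can slow its trans cleavage without fully blocking it, which fits shorter pieces appearing only when enzyme and activator are together. Protection varies between labs, so check it in your digest.

Tomorrow, add the standard after quenching. Stop each aliquot with EDTA at twice the magnesium concentration or more, heat at 95 °C for five minutes, cool, then spike before any cleanup. It will still correct for recovery and injection, and won't compete with your substrate.

Run one four-hour digest spiked at time zero beside one spiked after quenching, plus a no-activator control. Reinject the quenched-then-spiked sample at the end of the queue to check that the stop held. If it still loses signal and gains fragments, add a proteinase K step before heating.

If you must spike at time zero, order locked nucleic acid (LNA) at every position and confirm it survives four hours.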